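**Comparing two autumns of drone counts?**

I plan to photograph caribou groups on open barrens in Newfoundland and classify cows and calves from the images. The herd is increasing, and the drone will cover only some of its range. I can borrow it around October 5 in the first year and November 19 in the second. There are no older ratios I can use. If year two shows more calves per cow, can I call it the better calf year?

**Best answer**

That depends on the margin, because your flights are 45 days apart. It is tempting to think that extra weeks of calf deaths make any gain more convincing. But when Newfoundland caribou are increasing, autumn ratios average about 10 calves per 100 cows higher per month of delay, or about 15 over your gap. If that comes from mothers being slow to join visible groups, a drone over open ground could miss them too, however sharp its pictures.

The best fix is to fly in the same week both years. Failing that, and with no records from which to estimate a slope, try two rough suppositions, in which 60 days add either 3 or 20 calves per 100 cows:

- The mild case gives 3 × 45/60, or about 2.
- The strong case gives 20 × 45/60, or 15.

Take each from your apparent gain and see whether what remains exceeds sampling error. These are only what-ifs, and the strong one merely equals the average for a growing Newfoundland population, so narrowly clearing it would not persuade me. Ask to move the second loan to October 5.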